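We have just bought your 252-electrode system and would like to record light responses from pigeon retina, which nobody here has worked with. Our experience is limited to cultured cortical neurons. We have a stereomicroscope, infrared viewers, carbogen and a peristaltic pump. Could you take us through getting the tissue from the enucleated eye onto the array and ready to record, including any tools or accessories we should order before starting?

Plan on mounting small pieces ganglion side down. Order Ames medium, bicarbonate, fine forceps, spring scissors, razor blades, a harp or membrane holder, an inline heater and a calibrated LED stimulator. You also need a dark enclosure and infrared illumination for the microscope.

Dark-adapt the bird for an hour and mark the top of the eye. Under infrared, cut around the equator, behind the bony ring, lift off the front, and submerge the cup in carbogenated Ames at room temperature. Remove the vitreous thoroughly, since leftover gel is the usual reason for small spikes.

Cut 3 to 4 mm pieces away from the pecten, the dark comb, noting whether they come from the red dorsotemporal field or the yellow field. Peel the retina off the sclera and choroid. If pigment epithelium clings, leave it and illuminate from below. Trim each piece to a rounded outline, leaving out anything folded or pinched even if that makes it smaller. In chick, corners and injuries tend to start spreading depression, a wave that suppresses light responses. Pigeon may be similar, so watch for an advancing milky front.

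Transfer with a wide pipette, wick away fluid to flatten the piece, add the holder and refill immediately. Unlike cultures, it needs no coating.

Perfuse at 4 to 6 ml/min and about 35 °C, wait 30 to 45 minutes, and test with one-second flashes, sampling at 20 kHz or more. Drip breaks in the lines reduce pump noise. Keep spare pieces gassed and dark, and practise your first dissection in room light.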